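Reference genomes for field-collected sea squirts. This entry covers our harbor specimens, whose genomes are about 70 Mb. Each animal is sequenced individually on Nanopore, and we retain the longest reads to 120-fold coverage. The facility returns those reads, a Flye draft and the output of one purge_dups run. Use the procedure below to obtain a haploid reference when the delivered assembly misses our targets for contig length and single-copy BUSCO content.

1. Log size, N50 and BUSCO scores for every assembly, so rounds can be compared.
2. Align reads to retained contigs and flagged haplotigs together, using LAST and last-split, so both alleles compete.
3. Remove only reads assigned to haplotigs. They create the graph forks that duplicate loci and interrupt contigs.
4. Assemble all other reads anew in Flye. This step matters most, because deleting contigs cannot mend an interruption.
5. Rerun purge_dups with cutoffs taken from the new histogram, since filtering halves depth at loci you must keep.
6. Cycle through steps 1–5 until nothing is flagged, as one pass can miss haplotigs. Archive each round.
7. Select for long contigs and few duplicated BUSCOs without appreciable loss of completeness. Review every round, because later ones can be worse.
8. Polish, then confirm mostly full depth with the original reads, since leftover allelic copies divide coverage.
9. Report the result beside the facility's purged draft, because this procedure is only lightly validated. Describe it as a haplotype mosaic.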